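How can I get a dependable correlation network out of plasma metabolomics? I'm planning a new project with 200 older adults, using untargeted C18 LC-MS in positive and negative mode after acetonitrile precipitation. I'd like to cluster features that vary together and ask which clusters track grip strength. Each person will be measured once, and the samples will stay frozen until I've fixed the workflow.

Start at the bench, because random measurement error weakens correlations, and plain acetonitrile leaves avoidable error. Making plasma 1% in formic acid before precipitation improves reproducibility, especially for positive ions, and increases average signal in both modes. You can't recover that signal by acidifying the extracts afterward. Mix each 50 µL aliquot with 5.6 µL of 10% aqueous formic acid, wait the same time for every tube, and then precipitate as planned. Treat all 200 samples, the blanks and the pooled controls alike, and build your network from those data.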